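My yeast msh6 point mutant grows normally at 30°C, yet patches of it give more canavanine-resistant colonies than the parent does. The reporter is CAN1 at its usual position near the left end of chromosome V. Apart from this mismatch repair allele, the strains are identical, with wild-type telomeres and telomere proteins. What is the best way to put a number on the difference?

Your strains both have intact telomere capping, so CAN1 can stay where it is. Its position would complicate matters in a capping mutant, where long single-stranded tracts in a few cells can inflate mutation despite normal growth.

Run the usual fluctuation test. Grow twelve or more independent cultures per strain at 30°C, then plate for resistant and total cells. Calculate rates with μ = f/ln(Nμ), taking f as resistant frequency and N as final population size. Compare medians with 95% confidence intervals, and attribute a clear increase to the mismatch repair defect.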